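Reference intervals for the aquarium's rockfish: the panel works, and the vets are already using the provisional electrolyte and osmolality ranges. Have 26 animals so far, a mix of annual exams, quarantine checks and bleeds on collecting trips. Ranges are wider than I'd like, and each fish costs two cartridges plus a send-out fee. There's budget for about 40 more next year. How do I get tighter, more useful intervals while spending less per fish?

I'd tighten the definition of a reference fish before buying more tests. Your 26 mix settled residents with quarantined and freshly caught animals, and capture stress and barotrauma can shift electrolytes and osmolality considerably. More fish will make the limits more certain, but won't narrow a mixed population.

Plot your existing results by source, then by species. If the collecting and quarantine bleeds stand apart, keep them as separate comparison data and tell the vets now, since the provisional ranges could hide an abnormal resident. If residents are just as scattered, look at species differences, handling time and haemolysis, especially for potassium.

Spend next year's budget on healthy residents at annual exams, with consistent fasting, anaesthesia and lithium heparin, and separate plasma promptly. Count each fish once. Aim for at least 40 qualifying animals, and use the robust method with 90% confidence intervals on the limits, which the free Reference Value Advisor calculates.

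For cost, ask your lab to quote for electrolytes and osmolality together on batched frozen plasma. Intervals are method specific, though, so if the vets rely on cartridges, keep the one they act on and drop the other. If the send-out is for osmolality, a borrowed osmometer makes it nearly free. Should the ranges stay wide, compare each fish with its own previous results.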